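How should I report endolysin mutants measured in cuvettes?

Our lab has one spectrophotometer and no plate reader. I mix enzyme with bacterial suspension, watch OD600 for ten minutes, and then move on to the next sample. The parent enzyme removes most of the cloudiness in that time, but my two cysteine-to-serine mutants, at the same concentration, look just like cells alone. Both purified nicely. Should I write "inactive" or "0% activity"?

Neither is justified yet. Mutants can sit for over an hour and then lyse cells rapidly. Run parallel cuvettes, including cells alone, mixing and reading them in rotation for at least three hours. That figure is provisional, so continue if curves are unfinished.

After correcting for control decay, fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the starting and final plateaus, t0 the midpoint and τ the width. Report lag, t0 − 2τ, separately from maximal rate, (A1 − A2)/(4τ), alongside the parent's values.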